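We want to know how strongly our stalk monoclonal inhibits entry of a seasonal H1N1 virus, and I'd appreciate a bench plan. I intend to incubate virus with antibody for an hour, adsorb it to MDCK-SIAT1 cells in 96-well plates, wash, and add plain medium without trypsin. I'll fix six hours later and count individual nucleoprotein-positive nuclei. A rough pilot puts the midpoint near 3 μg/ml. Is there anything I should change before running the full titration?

Your design suits your question. Removing a stalk antibody after adsorption causes trouble when the endpoint is a multicellular focus. There, much of the apparent potency can come from restricting spread, so the antibody needs to stay in the overlay. You are counting individual cells at six hours without trypsin, which is a single-cycle readout. Spread contributes essentially nothing to that count, so keep your preincubation, your wash and your plain medium.

1. Prepare eight threefold dilutions around your pilot midpoint. A series from 150 down to about 0.07 μg/ml will do, calculated as final concentrations after mixing with virus.
2. Choose a virus dose in the range where the number of positive cells is proportional to input. Include virus-only and uninfected wells, and run everything at least in triplicate.
3. Incubate virus and antibody together for one hour at 37°C. This lets antibody bind before the entry event you want to measure.
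4. Transfer the mixtures to the monolayers and adsorb for one hour at 37°C.
5. Wash, add your medium, and incubate for six hours.
6. Fix, permeabilize, and stain for nucleoprotein with a nuclear counterstain. Set the positivity threshold from the uninfected wells and apply it to the whole plate.
7. Count positive nuclei over equal areas, checking that total cell numbers are similar between wells.
8. Compute 100 × (1 − positive cells with antibody / positive cells without antibody). Fit this percentage against log concentration and read off the EC50.

Describe the result as a single-cycle entry EC50, and give the exposure schedule and fixation time. It may be higher than a value from an overnight focus assay with continuous antibody, because that assay also registers effects on spread. Such a difference would not make your entry measurement wrong.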